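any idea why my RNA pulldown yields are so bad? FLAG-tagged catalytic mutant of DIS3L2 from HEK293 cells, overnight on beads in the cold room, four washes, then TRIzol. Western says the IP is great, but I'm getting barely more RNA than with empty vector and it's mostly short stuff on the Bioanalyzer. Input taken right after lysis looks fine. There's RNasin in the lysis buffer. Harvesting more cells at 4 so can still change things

My best bet is that you're losing RNA during the overnight incubation. For today's harvest, bind for 1 to 2 hours, do four quick cold washes and go straight into TRIzol. The likely causes, in order, are:

1. RNA is degrading in the lysate. RNasin only covers RNase A-type enzymes, so omit magnesium and add 2 mM EDTA to inhibit metal-dependent nucleases, including endogenous DIS3L2. Add fresh RNasin to the washes too.
2. RNA is dissociating while the protein stays bound. The shorter IP helps, as does washing at about 150 mM NaCl.
3. Some of the short RNA is your real signal. DIS3L2 binds uridylated pre-miRNAs and other small noncoding RNAs, so total yield can hide good enrichment. Compare vault or Y RNAs against empty vector by RT-qPCR, which you can do on your existing samples.

To tell degradation from dissociation, leave an aliquot of lysate in your old buffer in the cold room overnight, then compare its RNA with fresh input. Degraded rRNA points to nucleases, while intact RNA favours the other two explanations. Precipitate everything with 15 µg of GlycoBlue, since tiny pellets are easily lost.

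If target enrichment is still poor, crosslink the next batch at 254 nm and 150 mJ/cm², and release the RNA with proteinase K before TRIzol.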